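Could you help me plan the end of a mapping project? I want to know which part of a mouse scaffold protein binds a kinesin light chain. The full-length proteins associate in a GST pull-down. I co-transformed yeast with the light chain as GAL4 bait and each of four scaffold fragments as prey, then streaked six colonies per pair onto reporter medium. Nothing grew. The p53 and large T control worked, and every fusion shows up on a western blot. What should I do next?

Most people would first clone longer fragments, assuming that the cuts destroyed the binding site. Hold off, because your four fragments have not been excluded. A real interaction can switch on the reporters in only about 5–20% of co-transformants. If a fraction p responds, n colonies all fail with probability (1 − p)^n, so at 10% your test misses about half the time. Neither your blot nor your strong control would reveal this.

1. Transform the full-length pair, the fragment pairs and both kinds of empty-vector control. Select on medium lacking tryptophan and leucine.
2. Pick 50–100 separate colonies per pair, with equal numbers for controls. Test the full-length pair first and use its responding fraction to size the rest. A 95% chance of catching a responder requires n ≥ ln(0.05)/ln(1 − p), or 59 colonies at 5%. Use 100 wherever a negative matters.
3. Patch each colony lightly onto gridded X-α-Gal medium that also lacks histidine and adenine, and onto medium selecting only for the plasmids. Do not pool, since mixing hides the fraction.
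4. Read all plates together after three to five days. Divide the number of growing, blue patches by the number of viable colonies tested.
5. Compare each pair with its controls using Fisher's exact test, and test more colonies if the count is borderline.
6. Repeat from an independent transformation. Accept an excess that recurs, even if most colonies fail. Report zero positives as "not detected", with a 95% upper bound near 3/n.
7. Confirm infrequent positives by pull-down with bacterially expressed fragments, and do not read the fractions as affinities.

The evidence for such low fractions is narrow, and how often they occur is unknown. Your full-length count will show whether your own pair behaves this way.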